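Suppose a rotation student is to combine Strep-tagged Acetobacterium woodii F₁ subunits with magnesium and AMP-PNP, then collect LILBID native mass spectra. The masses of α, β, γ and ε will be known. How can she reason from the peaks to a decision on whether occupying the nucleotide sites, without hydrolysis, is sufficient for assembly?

A peak appears when a complex both forms and survives measurement. Either could depend on the nucleotide, so one analogue cannot isolate hydrolysis. Indeed, for unknown reasons, AMP-PNP gives this enzyme at most α₂β₂γε, while ATP, ADP and ATPγS give complete rings. Results vary among labs, so compare all four using wild type and identical settings.

Count pairs as n = (complex mass − γε mass)/(αβ mass), allowing for tags and ε loss. Check missing rings in solution. If ATP and ADP both reach n = 3, conclude that hydrolysis is unnecessary.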